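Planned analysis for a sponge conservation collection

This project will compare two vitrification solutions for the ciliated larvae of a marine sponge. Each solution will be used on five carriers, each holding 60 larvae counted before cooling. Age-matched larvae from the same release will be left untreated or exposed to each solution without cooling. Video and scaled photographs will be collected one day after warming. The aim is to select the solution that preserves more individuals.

The primary outcome will pair a swimmer count with a measure of body size. In corals, vitrification can apparently produce fragments that resemble small intact larvae, so a solution that permits more cracking could appear to preserve more individuals. Whether sponges respond this way is uncertain and will be checked as follows.

1. For each carrier, S will include only directional swimmers shaped like untreated larvae.

2. About 100 swimmers per group, or all if fewer remain, will be sampled at random across carriers. Volume will be approximated from a fitted ellipse as (4/3)πb²c, where b is the longer semi-axis and c the shorter.

3. Histograms and medians will be compared with untreated larvae. The uncooled, exposed groups will indicate chemical shrinkage. A large additional reduction will be treated as probable fragmentation even when S is below 60, because mortality can offset the extra bodies.

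4. Each value of 100 × S/60 will appear beside its median volume ratio. Where size is reduced, it will be termed swimmer yield and will not alone determine which solution is selected.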